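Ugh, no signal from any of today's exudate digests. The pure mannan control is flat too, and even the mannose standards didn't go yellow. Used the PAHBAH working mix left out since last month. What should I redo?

Redo just the PAHBAH step with fresh reagent. The alkaline working mix only keeps for about a day, and the mannose standards need no enzymes, so your digests are probably fine.

Mix one part 5% PAHBAH in 0.5 M HCl with four parts 0.5 M NaOH just before use. Try a blank and standards first, heating at 95 to 100 °C for 10 minutes and reading at 410 nm. If they stay colourless, remake both stocks and the mannose, and check the block temperature.

Once they turn yellow, assay the leftover digests and mannan control, freezing them if that won't be today. You only need to digest again if everything went into the old reagent, or if the mannan control stays flat while the standards work.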